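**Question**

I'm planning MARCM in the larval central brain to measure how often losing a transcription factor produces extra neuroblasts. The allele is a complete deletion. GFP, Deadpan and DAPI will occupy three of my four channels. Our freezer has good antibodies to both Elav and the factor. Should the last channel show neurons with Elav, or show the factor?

**Best answer**

Residual allele activity is what people usually fear in penetrance measurements, but a complete deletion has none. Look instead at how cells qualify for counting. When a single criterion lets in a second population, its behavior is mistaken for the first's. Immunologists meet this in marrow cultures, where dendritic cell markers also capture precursors and make the sorted cells seem poorer at activating T cells. Nonmutant green lineages would similarly make your phenotype seem less penetrant.

Central brain neuroblasts often silence an intact tub-GAL80 and pass the silence on, so a sizeable minority of apparent clones can be heterozygous. Elav can't reveal that, so stain for the factor. Call genotypes with Deadpan hidden, calculate penetrance among clones lacking the factor, and report the number rejected. Measure your stock's background too, as clones per lobe in siblings without heat shock.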